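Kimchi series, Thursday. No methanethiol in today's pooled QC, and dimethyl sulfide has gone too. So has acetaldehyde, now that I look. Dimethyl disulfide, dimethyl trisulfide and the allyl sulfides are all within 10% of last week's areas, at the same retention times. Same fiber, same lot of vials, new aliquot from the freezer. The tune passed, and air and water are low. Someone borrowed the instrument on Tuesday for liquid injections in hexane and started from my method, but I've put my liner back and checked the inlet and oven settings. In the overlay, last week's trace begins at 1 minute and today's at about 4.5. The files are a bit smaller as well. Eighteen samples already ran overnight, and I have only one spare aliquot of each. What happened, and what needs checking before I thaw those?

The borrower almost certainly left a solvent delay of about 4.5 minutes in your MS method to protect the filament from hexane. Acetaldehyde, methanethiol and dimethyl sulfide now elute before acquisition starts. That explains the late trace, smaller files and unchanged later peaks.

Before thawing anything:

1. Compare the MS parameters stored with today's and last week's data, and confirm that all three compounds normally elute before 4.5 minutes.
2. Restore the original delay, apparently 1 minute. If it is already correct, look for a timed filament event or a changed first scan or SIM segment.
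3. Check the mass range, since liquid methods often start at m/z 50. You need 29 and 44 for acetaldehyde, 47 and 48 for methanethiol, and 62 for dimethyl sulfide, or whichever ions you used before. Compare gain, tune file and splitless time too.
4. Save the method under a new name, point the sequence to it, and run a standard or fresh QC. Proceed once all three peaks return at their usual areas.
5. Check where each of the eighteen overnight traces begins. If they start at 4.5 minutes, the early peaks were never recorded, and reprocessing cannot recover them.

The overnight results for later compounds should still be usable if the QCs pass. If you need the three early compounds, run the spares with bracketing QCs, thawing them cold and sealed in small groups so they don't wait long on the tray. Run one first and inspect it before committing the rest.

Resampling the punctured vials is only good for a qualitative check, because methanethiol oxidizes and all three escape readily. If you can do without those compounds, keep the spares frozen and report them as not measured, rather than zero. A write-protected master method will help prevent a repeat.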